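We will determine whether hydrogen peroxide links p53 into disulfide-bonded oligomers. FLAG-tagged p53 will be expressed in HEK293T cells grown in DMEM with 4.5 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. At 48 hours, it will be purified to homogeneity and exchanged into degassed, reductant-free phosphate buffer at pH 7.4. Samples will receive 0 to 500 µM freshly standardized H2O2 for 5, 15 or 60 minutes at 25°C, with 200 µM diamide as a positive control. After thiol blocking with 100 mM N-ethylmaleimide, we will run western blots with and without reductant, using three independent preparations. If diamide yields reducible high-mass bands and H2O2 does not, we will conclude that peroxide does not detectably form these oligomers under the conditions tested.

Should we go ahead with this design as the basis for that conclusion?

The proposed conclusion is narrow: peroxide does not detectably link purified p53 under these conditions. What matters is whether the design could miss a reaction that really occurs in the tube.

The source of the protein deserves a look, because HEK293T cells make SV40 large T antigen, which binds the DNA-binding domain of p53 and could shield its cysteines. Purification to homogeneity removes that concern. It also removes catalase and peroxiredoxins that would consume the oxidant, and leaves the culture medium with little bearing on the reaction. Peroxiredoxins might relay oxidation to p53 inside a cell, but the conclusion makes no claim about cells.

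Several p53 cysteines are buried or coordinate zinc, and others could oxidize during purification, leaving nothing available to react. Reducible bands induced by diamide would rule that out, and would also show that linked species enter the gel, transfer and are recognized by the antibody. Diamide reacts by a different route, so it cannot vouch for the peroxide itself, but fresh standardization and reductant-free buffer cover that.

Ordinary protein thiols react slowly with peroxide, so too little exposure is another possibility. However, 500 µM for an hour at pH 7.4 should oxidize an appreciable share of accessible thiols. The lower doses and shorter times should catch oligomers that harsher treatment might suppress by driving cysteines to sulfinic acid. If peroxide forms only intramolecular disulfides, the stated conclusion remains true.

Finally, p53 naturally forms tetramers, and its cysteines could become linked during sample handling. Denaturing gels separate the noncovalent complexes, 100 mM N-ethylmaleimide is a large excess that should quickly cap free thiols, and the untreated and reduced lanes identify background and confirm the nature of the linkage. Three independent preparations guard against one unusual batch.

I am confident that the design supports the conclusion as worded. Go ahead as planned.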